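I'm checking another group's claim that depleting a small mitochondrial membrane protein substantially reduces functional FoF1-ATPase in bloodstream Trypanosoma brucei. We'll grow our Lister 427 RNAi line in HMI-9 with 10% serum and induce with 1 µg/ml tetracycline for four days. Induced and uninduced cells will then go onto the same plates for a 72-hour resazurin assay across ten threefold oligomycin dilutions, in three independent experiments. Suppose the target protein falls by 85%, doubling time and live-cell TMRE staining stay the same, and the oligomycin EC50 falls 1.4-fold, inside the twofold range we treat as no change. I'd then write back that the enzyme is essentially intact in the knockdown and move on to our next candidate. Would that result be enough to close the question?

Bloodstream trypanosomes run this enzyme in reverse, hydrolysing ATP to maintain the mitochondrial membrane potential, so a severe enough loss should affect both TMRE staining and growth. The question is whether a substantial but incomplete loss would also show.

A failed knockdown is not the explanation, given the 85% depletion, and four days of normal growth should dilute out most pre-existing complexes. Shared plates and independent repeats make technical variation a lesser concern. Unchanged growth and TMRE, however, show only that enough enzyme remains. If pumping capacity exceeds demand, much of it could disappear before either measurement moves, so these are not two independent confirmations of normal enzyme levels.

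That leaves the oligomycin result carrying the conclusion. It has some force, because cells with less reserve should need less inhibitor to stop growing, and simple binding models predict a clear shift after a large loss. But the EC50 of a 72-hour viability assay also depends on drug uptake, partitioning, cellular compensation and any other toxicity, and nothing here calibrates it against enzyme quantity. Even if the two were proportional, a 1.4-fold fall would mean about 30% less enzyme, and the twofold allowance would accept a loss approaching half as no change. The result therefore argues against near-total loss without establishing that the enzyme is essentially intact.

It would not be enough to close the question. Confidence in that judgement is high, although a hidden reduction remains only a possibility. Before writing back, measure oligomycin-sensitive ATP hydrolysis in mitochondrial fractions from day-four induced and uninduced cells, normalised to an unrelated mitochondrial marker. The oligomycin-sensitive portion is the one to compare, because detached F1 can still hydrolyse ATP without pumping protons. If that activity is preserved, report that the claim was not reproduced at 85% depletion and move on.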